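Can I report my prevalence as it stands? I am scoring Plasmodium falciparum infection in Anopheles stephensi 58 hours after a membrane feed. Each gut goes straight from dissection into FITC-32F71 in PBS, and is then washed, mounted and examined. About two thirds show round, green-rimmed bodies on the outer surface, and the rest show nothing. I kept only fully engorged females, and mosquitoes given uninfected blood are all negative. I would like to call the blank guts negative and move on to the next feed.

Yes, score them as negative and calculate prevalence in the normal way.

Blank guts become suspect with this antibody when the tissue has been through paraformaldehyde. Clone 32F71 apparently does not recognise ookinetes fixed that way, possibly because its epitope on Pfs25 changes shape. A well-infected batch can then look just like the uninfected controls.

Your guts go directly from dissection into antibody, so that cause is absent. Intact, unfixed guts at 56–62 hours are the right preparation for this clone. Early oocysts sit on the basal side with Pfs25 on their surface, and the green rims you describe are the expected appearance. It is also ordinary for some fully fed mosquitoes to escape infection.

Divide the number of guts with at least one oocyst by the number examined, and give a binomial confidence interval. Include the zeros when you summarise oocysts per gut, and label the result as early oocyst prevalence at 58 hours. Nothing you describe calls for a different stain or a repeat of the feed.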